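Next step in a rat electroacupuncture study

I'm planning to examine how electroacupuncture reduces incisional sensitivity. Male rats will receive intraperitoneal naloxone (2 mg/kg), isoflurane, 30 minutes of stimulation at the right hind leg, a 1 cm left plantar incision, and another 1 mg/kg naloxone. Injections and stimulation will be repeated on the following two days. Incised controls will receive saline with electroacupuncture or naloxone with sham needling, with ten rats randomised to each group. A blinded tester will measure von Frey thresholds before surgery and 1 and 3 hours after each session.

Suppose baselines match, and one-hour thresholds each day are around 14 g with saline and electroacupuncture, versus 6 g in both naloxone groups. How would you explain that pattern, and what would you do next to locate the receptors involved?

Suppose we conclude that electroacupuncture recruits opioids and turn out to be wrong. What did our controls miss? We have no saline-plus-sham group, so perhaps stimulation did nothing and naloxone itself lowered thresholds from 14 g to 6 g by blocking resting opioid activity.

For that to explain everything, untreated rats would have to tolerate about 14 g an hour after incision. Yet a fresh plantar incision reliably causes marked sensitivity, and 6 g is an ordinary value for it. Naloxone usually adds little at this stage, with its unmasking effect most evident after sensitivity has resolved. It might contribute slightly, but is unlikely to create this gap from the first day.

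So our best reading is that electroacupuncture reduces mechanical sensitivity through opioid receptors, since it adds nothing when they are blocked. This systemic dose identifies neither site nor subtype.

Next we'd compare small doses of naloxone given intrathecally, intracerebroventricularly and into the incised paw, giving the same doses systemically to check for leakage. Peripherally restricted naloxone methiodide would help separate peripheral from central action. At the effective site, we'd try CTOP, naltrindole and nor-binaltorphimine for mu, delta and kappa receptors, including vehicle-plus-sham and antagonist-plus-sham groups.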